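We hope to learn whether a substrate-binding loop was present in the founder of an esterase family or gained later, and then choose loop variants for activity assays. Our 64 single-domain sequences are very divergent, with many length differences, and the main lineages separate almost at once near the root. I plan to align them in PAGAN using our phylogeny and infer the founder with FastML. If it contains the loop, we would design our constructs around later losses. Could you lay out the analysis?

Your gain-or-loss conclusion depends on which loop residues share alignment columns, so the most important change is the aligner. In simulated divergent, indel-rich, star-like families, supplying the true phylogeny to PAGAN or Clustal Omega worsens near-root ancestors while improving almost all others. PRANK benefits from it throughout, and MAFFT L-INS-i and E-INS-i recover the deepest ancestors best. With real esterases and an estimated tree, treat that ranking as a starting assumption.

1. Make the main alignment with L-INS-i, which suits one domain. E-INS-i is the choice for several. Avoid default FSA, whose long, sparse alignments put many spurious residues into ancestors.
2. Leave the alignment unedited, including the gappy region around the loop.
3. Run FastML on your phylogeny with marginal reconstruction, maximum-likelihood indels and a nongap probability cut-off of 0.50. Read off the founder's loop positions, allowing for roughly a fifth of near-root positions overall to be wrong.
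4. Since the constructs hinge on one region, also align in PAGAN with and without the guide tree. Reconstruct the founder from each on the same phylogeny. Agreement among all three means the aligner matters little for your question.
5. Where they disagree, simulate families on your tree and run all three pipelines. Score them at the founder alone, because an average over nodes can hide the loss there. Expect L-INS-i to lead, use whichever pipeline is most accurate at that node, and report disputed sites as uncertain.
6. When tracing later gains or losses with PAGAN, supply the tree, since withholding it costs accuracy away from the root.

Base the loop call and your main construct on the L-INS-i founder unless another pipeline wins in step 5, and include any disputed version of the loop as a second construct in the assays.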